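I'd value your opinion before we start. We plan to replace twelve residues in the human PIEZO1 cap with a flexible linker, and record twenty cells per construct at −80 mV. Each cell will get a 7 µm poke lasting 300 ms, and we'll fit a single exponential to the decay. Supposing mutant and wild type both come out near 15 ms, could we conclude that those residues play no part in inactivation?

Look at what happens during those 300 ms. You control how far something moves, while the force that it exerts is free to change. In a material that settles, that force falls, giving the response a second way to end. Two systems with very different shutoff mechanisms can then produce similar curves.

Indented cells can settle within tens of milliseconds, close to the decay you would be fitting, and yours may well do the same. Mutant channels that fail to inactivate would probably still close through deactivation, and you might dismiss residues that are central to the process. Experience varies among laboratories, so you need to find out whether it happens with your construct.

You could say only that poke-evoked decay was not detectably changed, because that result is compatible with strongly impaired inactivation. To go further, put mutant and wild type under cell-attached pressure clamp, whatever the pokes show. Use 500 ms steps at three near-saturating pressures, typically −50 to −60 mmHg. Wild type retains about a fifth of its peak, whereas an impaired mutant may retain half. Then divide the −60 mmHg peak after 500 ms at −20 mmHg by the fully recovered peak. If both measures match your own wild type, conclude that inactivation under stretch is normal.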